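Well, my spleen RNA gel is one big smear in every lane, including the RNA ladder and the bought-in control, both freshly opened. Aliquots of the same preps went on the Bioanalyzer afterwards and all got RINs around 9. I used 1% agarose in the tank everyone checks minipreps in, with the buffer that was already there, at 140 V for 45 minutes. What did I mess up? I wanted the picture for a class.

Your RNA is fine, and it almost certainly degraded in the gel. Miniprep resuspension buffer contains lots of RNase A, which ends up in shared tanks and running buffer. That would explain why the fresh ladder and control smeared while your aliquots still gave RINs of 9.

The next suspect is the loading dye or water, since those went into every lane too. Old buffer overheating at 140 V could also have contributed. One rerun can deal with all three:

1. Borrow an RNA-only tank if you can. Otherwise, wash the tank, tray and comb with detergent, treat with RNaseZap or 3% hydrogen peroxide for 10 to 15 minutes, and rinse well with RNase-free water.
2. Make fresh 1 to 1.2% agarose in a clean flask with your usual stain. Use fresh, RNase-free 1x TAE or TBE for both gel and tank.
3. Mix 0.5 to 1 µg of RNA with an equal volume of newly opened 2x formamide RNA loading dye. Heat samples and ladder at 70 °C for 5 to 10 minutes, then chill on ice, so secondary structure doesn't blur the bands.
4. Run at about 5 V per cm between the electrodes, usually 70 to 90 V in a mini tank, until the bromophenol blue is about two thirds of the way down.

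If sample is limited, try just the RNA ladder and control first, with a DNA ladder alongside. Sharp DNA beside smeared RNA suggests lingering RNase, whereas smeared DNA points to the gel, buffer or heat.

If the RNA still smears, try a bleach gel. Add 0.5 mL of plain household bleach to 50 mL of agarose in TAE, leave it for five minutes, then melt and pour as usual.

You should see two crisp bands, with 28S about twice as bright as 18S. Keep the smeared picture too, since it makes a good lesson beside the Bioanalyzer's gel image.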